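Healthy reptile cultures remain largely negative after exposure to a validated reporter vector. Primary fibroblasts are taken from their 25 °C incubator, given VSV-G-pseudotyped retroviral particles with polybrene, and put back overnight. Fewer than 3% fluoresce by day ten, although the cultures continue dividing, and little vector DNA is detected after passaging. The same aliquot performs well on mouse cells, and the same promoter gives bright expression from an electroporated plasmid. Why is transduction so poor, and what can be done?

The likeliest cause is the 25 °C incubation. These vectors derive from mammalian viruses, and their uptake and enzymes probably work poorly in the cold, so many particles may never produce an integrated copy. Scarce vector DNA fits a block at or before integration, while your controls clear the stock and promoter.

Infect at 37 °C for 12 to 20 hours, then change the medium and return the cells to 25 °C. Cells that need cool conditions for growth may still tolerate one warm night. Heat tolerance varies among reptiles, so first compare 25, 30 and 37 °C, with uninfected wells with and without polybrene at each temperature. Choose the condition giving the most fluorescent cells that resume dividing, and shorten the exposure or use 30 °C if 37 °C harms them. Use cultures at 30 to 50% confluence, MOIs of about 5 and 20, and 4 to 8 µg/mL polybrene, removed after overnight exposure. Read by flow at days five and ten. Also infect mouse cells at 25 and 37 °C, since a sharp drop in the cold would support the diagnosis.

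If the vector is MLV-based, slow division is the next suspect. It needs mitosis to reach the chromosomes, and can decay while waiting in cells that divide every few days. Split the day before and infect on two successive days, or compare a lentivector, which does not need mitosis.

The other possibility is a species barrier, either poor entry or restriction of the incoming capsid. Spinning at 800 × g for an hour can improve attachment, another envelope may improve entry, and switching between MLV and HIV-based vectors may avoid restriction. If warming fails, measure late reverse transcription products at 24 hours, using DNase-treated virus and a reverse transcriptase inhibitor control to account for plasmid carryover. Little product points to entry or reverse transcription, whereas product that appears and is later lost points to nuclear access or integration.

Since electroporation already works, your best fallback is piggyBac or Tol2 with the same promoter, followed by selection or sorting. If you only need one reporter line, sorting and expanding the existing positives may be enough.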